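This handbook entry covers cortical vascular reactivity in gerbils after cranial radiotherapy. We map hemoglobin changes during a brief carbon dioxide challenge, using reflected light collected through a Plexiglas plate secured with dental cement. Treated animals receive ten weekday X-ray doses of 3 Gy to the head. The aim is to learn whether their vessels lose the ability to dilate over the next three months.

1. **Finish irradiation before fitting any plate.** X-rays can degrade the cemented window, and the poorer image can pass for weaker dilation.
2. **Use a randomized, age-matched sham cohort in place of pretreatment imaging.** Implanting early for a baseline exposes only the treated animals' plates, so subtracting the sham change would leave the artifact in the result.
3. **Operate on both groups about 7–14 days after the last dose.** This timing is only a suggestion, so let scalp condition and weight decide.
4. **After recovery, image both groups near days 28, 56, and 84.** Animals and windows both age, and matching keeps that out of the comparison.
5. **Save raw reflectance and vessel sharpness at fixed settings.** These help distinguish a failing window from a failing response.
6. **Repeat any experiment in which plates were irradiated before claiming injury.** Such data may mix real and optical losses.

This precaution rests on sparse evidence from mice. Anyone who needs pretreatment images must first demonstrate that irradiated and sham plates stay equally clear in living gerbils for the full three months.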